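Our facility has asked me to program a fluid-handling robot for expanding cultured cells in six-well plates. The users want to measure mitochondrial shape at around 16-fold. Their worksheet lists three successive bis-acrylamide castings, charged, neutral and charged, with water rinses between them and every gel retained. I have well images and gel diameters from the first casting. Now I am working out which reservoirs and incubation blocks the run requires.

I need a quench block before the second and third castings. Rinses leave behind network-bound vinyl groups from incompletely reacted bis, allowing each new gel to graft onto its predecessor and possibly swell unevenly. To use those groups up, the robot will freshly mix 0.2% ammonium persulfate and 0.2% TEMED in water alone, then agitate the gels in it for 2.5 hours at 37 °C. Water washes must clear the initiator before any monomer arrives. I cannot assume how much this helps, so I will reserve unquenched wells for comparing scale and distortion.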